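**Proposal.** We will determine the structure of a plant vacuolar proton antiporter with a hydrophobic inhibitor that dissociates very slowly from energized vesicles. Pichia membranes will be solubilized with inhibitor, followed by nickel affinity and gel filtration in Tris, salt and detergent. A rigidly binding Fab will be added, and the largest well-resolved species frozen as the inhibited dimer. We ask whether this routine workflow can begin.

**Review.** Particle alignment is the standard objection to a small transporter, but the Fab should answer it.

I would hold the plan for another reason: it treats the sample's history as evidence of its contents. Slow release from an intact, energized membrane says little about either loading or retention once that membrane has been dissolved.

In this workflow, the last free inhibitor disappears at the nickel column. Under comparable handling, the amine transporter VMAT2 can lack reserpine, a supposedly near-irreversible drug whose binding is stimulated by a proton gradient. Whether it never binds or is washed away is unknown. Early drug can also shift VMAT2 into a larger particle containing yeast cytochrome c oxidase. Your "inhibited dimer" might likewise be an empty transporter attached to a host enzyme. The record across laboratories is mixed, so I raise this as a possibility to check.

Please make the purified protein the main dosing point. VMAT2 can load at that stage without a gradient, and yours may too. Begin with 100 µM inhibitor, in molar excess, for two hours on ice, and compare maps with and without this treatment.

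Please also run gel filtration on extractions with and without inhibitor. A shift alone establishes neither binding nor dimerization. Before assigning the large species, inspect its colour and gel bands, and search its peptides against the Pichia proteome.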